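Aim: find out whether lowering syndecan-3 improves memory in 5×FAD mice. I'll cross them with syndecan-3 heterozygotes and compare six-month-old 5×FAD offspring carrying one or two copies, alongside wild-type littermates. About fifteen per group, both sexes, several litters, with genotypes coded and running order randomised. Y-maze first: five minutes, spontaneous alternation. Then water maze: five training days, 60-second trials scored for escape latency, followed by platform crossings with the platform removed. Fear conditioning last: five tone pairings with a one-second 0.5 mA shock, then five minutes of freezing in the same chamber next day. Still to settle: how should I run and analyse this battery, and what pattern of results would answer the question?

Carry-over between tests is the main thing to consider, since shock could alter later exploration and swimming. Here shock comes last and every genotype gets the same sequence, so the order can stay. Allow a few rest days between tasks, test at a consistent time, and clean the dry apparatus between mice.

For the Y-maze, record percentage alternation and total entries, setting a minimum entry count beforehand. In the water maze, run four trials daily from varied starts, score failures as 60 seconds, and probe 24 hours after training. Record swim speed and finish with visible-platform trials to confirm comparable vision and movement. For conditioning, record pre-shock freezing and shock response. Next-day freezing without the tone measures contextual memory.

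The mouse is the experimental unit. Analyse latency with a mixed model containing genotype, day, their interaction and sex, with mouse and litter as random effects. Use corresponding models for alternation and freezing, and a count model for crossings. Prespecify crossings as primary and one-copy versus two-copy 5×FAD as the key contrast, with Holm correction for secondary outcomes. Fifteen per group gives roughly 80% power for a difference just over one standard deviation, so a null result would leave modest benefits open.

Lowering syndecan-3 improves memory if two-copy 5×FAD mice are impaired relative to wild type, while one-copy mice outperform them on crossings, supported by faster learning, more alternation and more contextual freezing, with similar swim speed and baseline activity.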